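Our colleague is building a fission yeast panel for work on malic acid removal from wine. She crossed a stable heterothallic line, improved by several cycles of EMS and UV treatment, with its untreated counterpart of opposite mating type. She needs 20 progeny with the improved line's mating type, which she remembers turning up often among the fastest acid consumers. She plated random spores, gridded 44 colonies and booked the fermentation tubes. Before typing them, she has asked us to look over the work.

Most people would begin as she did, by doubling the target and adding a few. That relies on equal survival of the two types. Repeated mutagenesis can leave harmful mutations or rearrangements linked to mating type, so even properly randomized colonies may be far from 1:1. Her memory of the fastest consumers concerns a selected group, in which a generally scarce type could be enriched.

She should keep the original plates and treat the grid as the start of a pilot. Collecting every colony from whole plates, including the small ones, she should bring it to 50–100 isolates and type them against both testers. This gives the wanted fraction, p, for her own cross.

The total to type for about 95% assurance is the smallest n with np − 1.645√(np(1−p)) ≥ 19.5. Should p be a quarter, that is 108, whereas her present grid would yield about 11 suitable strains. She should also budget at the lower confidence limit, allow for purification losses and save spare spores before confirming the booking.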